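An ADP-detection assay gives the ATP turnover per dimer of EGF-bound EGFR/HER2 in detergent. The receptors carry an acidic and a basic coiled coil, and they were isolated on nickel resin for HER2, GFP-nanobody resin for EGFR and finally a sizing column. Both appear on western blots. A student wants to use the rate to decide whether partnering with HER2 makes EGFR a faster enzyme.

Every active dimer makes ADP, and this purification can leave roughly half as EGFR homodimers. If a fraction f are heterodimers and the rest homodimers, the EGFR:HER2 molar ratio is R = (2 − f)/f, giving f = 2/(R + 1). Measure R first by quantitative mass spectrometry.

Assuming independent contributions, k_obs = f × k_hetero + (1 − f) × k_homo. Assay homodimers under matched conditions, then solve k_hetero = [k_obs − (1 − f) × k_homo]/f.

Check this untested correction by replacing EGFR's dimerization arm with a flexible linker, which disrupts homodimers but spares HER2 binding and phosphorylation. Remeasure that preparation's composition and rate.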